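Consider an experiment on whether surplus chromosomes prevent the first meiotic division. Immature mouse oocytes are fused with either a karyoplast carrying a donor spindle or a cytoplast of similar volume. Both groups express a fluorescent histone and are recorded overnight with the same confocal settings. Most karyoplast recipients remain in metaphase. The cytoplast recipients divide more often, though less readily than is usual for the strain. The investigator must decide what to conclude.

First repeat the experiment with half of each group left unfilmed in the incubator. Identical settings cancel imaging stress only when both groups tolerate it equally, and added chromosomes may lower that tolerance. The sluggish controls already hint at stress.

Score polar bodies in all four groups at the same hour, confirming segregation with chromosome spreads. Subtract the karyoplast proportion dividing from the cytoplast proportion, separately for filmed and unfilmed oocytes. Only the unfilmed gap can be credited to the transfer alone. Until it is measured, report reduced division under live imaging.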